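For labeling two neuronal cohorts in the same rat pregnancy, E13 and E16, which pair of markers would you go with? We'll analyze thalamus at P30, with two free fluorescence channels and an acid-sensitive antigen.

I'd use EdU at E13 and BrdU at E16, exposing the BrdU with DNase I instead of hydrochloric acid to protect your antigen. Use the MoBU-1 antibody clone, because many other BrdU antibodies also recognize EdU.

1. Inject about 10 to 25 mg/kg EdU and 50 mg/kg BrdU intraperitoneally. Keep EdU low, since higher doses can reduce litter size. Its toxicity can also emerge over long survivals, so pilot one litter to P30.
2. At P30, perfuse with 4% paraformaldehyde, postfix no longer than overnight and cut 30 to 40 µm sections.
3. Permeabilize in 0.5% Triton, then digest with DNase I in buffer containing magnesium and calcium for 30 to 60 minutes at 37°C, titrating the enzyme on spare sections.
4. Run the click reaction for 30 minutes, wash, then immunostain for BrdU and your antigen.

Include tissue given each analogue alone to check cross-reactivity. If DNase gives weak staining, try citrate retrieval at pH 6 and 95°C for 20 minutes, provided your antigen tolerates heat. Alternatively, develop the antigen with tyramide first, since the deposited signal generally survives acid.

CldU and IdU are worth considering if EdU proves toxic, but both need DNA unmasking and careful antibody controls. Also confirm whether your reference counts plug day as E0 or E1, because one day noticeably changes which thalamic nuclei you label.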